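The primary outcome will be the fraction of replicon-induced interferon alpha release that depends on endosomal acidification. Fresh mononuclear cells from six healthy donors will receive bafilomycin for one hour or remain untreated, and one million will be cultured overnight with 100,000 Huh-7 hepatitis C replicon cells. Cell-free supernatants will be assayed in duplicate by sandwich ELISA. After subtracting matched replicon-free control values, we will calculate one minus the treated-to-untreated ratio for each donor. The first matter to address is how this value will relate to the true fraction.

Your ratio depends mainly on what happens to the plasmacytoid dendritic cells, which make most of the interferon alpha in this kind of culture. They meet bafilomycin first, lose endosomal acidity within the hour, and then contact replicon cells and take up viral RNA over the following hours. Sensing through TLR7 needs acidic endosomes, so the block is in place before the stimulus arrives.

One concern is that the cells might die or stop secreting, which would inflate your fraction. Bafilomycin can do both with high doses and long exposure. However, it blocks endosomal sensing at low nanomolar concentrations, at which wholesale secretory failure is unlikely. The error also has little room to act here. If the true fraction were 0.90 and toxicity halved the remaining release, you would calculate 0.95. A seriously misleading result would require both a large acidification-independent response and severe damage, and neither is especially likely. Dendritic cell viability and the response to a cytosolic RNA stimulus would check this at your dose.

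The other concern is what happens at transfer. If you wash the cells, acidity could gradually return and lower your estimate, although bafilomycin binds its pump tightly and recovery tends to be slow. If you leave it in, the Huh-7 cells also see it, but their established replicon needs no endosomal entry and their RNA is unlikely to disappear overnight. State which you do, and use a parallel TLR7 agonist well to confirm that the block lasts.

I would expect your value to approximate the true acidification-dependent fraction, and probably to be close to one. Subtract treated replicon-free controls from treated cultures and untreated controls from untreated cultures, and report a lower bound if treated samples fall below the ELISA's quantification limit. The result measures dependence on acidification, so assigning it to TLR7 specifically would take a separate test.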